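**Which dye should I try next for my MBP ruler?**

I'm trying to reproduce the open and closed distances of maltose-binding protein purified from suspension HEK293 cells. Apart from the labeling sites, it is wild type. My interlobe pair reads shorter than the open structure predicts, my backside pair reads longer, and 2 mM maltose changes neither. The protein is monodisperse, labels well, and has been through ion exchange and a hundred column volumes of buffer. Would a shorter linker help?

**Best answer**

Keep your dyes for now and compare both readings with the closed structure. Closure shortens your first pair and lengthens your second, so your errors point exactly that way. The protein probably came out of the cells with something already bound. Thorough washing doesn't exclude this, because maltose's micromolar affinity and fast release say little about other ligands. Glycogen is a candidate, though that is unconfirmed and the evidence is sparse.

You can test the idea by making W340A in both constructs. Loosening the pocket should give you open protein in buffer. It also shifts the maltose Kd to around 280 µM, so raise your sugar to 10 mM, where [L]/(Kd + [L]) is 0.97.

Run a titration, measuring the donor with and without acceptor and correcting against protein with no acceptor site. Interlobe efficiency should climb and backside efficiency should fall, each reaching a plateau near the predicted value. Then you can assign the open structure. If you need the native pocket, try E. coli expression or unfolding and refolding, and demand the same response.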